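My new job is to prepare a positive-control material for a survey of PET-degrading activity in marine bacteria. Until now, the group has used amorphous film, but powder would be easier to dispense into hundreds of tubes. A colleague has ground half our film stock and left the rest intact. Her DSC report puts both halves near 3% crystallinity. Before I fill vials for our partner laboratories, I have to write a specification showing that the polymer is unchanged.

I need to put the height of the glass-transition heat-capacity step into the specification, with intact film as the reference. Noncrystalline PET includes a mobile part that enzymes attack easily and a rigid part that resists them. Grinding can shift material into the rigid part without adding crystals, leaving us with a weak positive control. Only the mobile part contributes to the step.

I will dry both materials at room temperature and scan triplicate 5–10 mg portions from 0 to 300 °C at 10 °C/min, with heat capacity calibrated. Using the first heating, I will extrapolate peak-free baselines to the transition midpoint and divide their gap in W/g by 0.167 K/s to get ΔCp.

The mobile share is ΔCp/(0.405 J/(g·K)). Crystallinity is the melting enthalpy minus the magnitude of the cold-crystallization enthalpy, all divided by 140 J/g. Whatever remains is rigid.

All three must match the film. I will provisionally allow three percentage points for crystallinity and five for each amorphous share. These limits are unvalidated, so I will check them against replicate scatter and hydrolysis of equally sieved cold-milled and uncooled powders.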